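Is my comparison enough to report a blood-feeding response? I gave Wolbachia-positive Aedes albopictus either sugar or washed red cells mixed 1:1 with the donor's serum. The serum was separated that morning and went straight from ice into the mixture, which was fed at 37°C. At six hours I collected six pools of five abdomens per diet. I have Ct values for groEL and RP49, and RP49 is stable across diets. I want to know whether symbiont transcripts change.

Yes, it is. These comparisons can mislead when the serum has been heat-inactivated, typically at 56°C for 30 minutes. That disables some blood components and can hide a Wolbachia response, so a claim about blood then requires a matched unheated group. Your serum went from same-day collection to ice to a feeder at body temperature. You already have the unheated meal, and adding a heated one would answer a separate question.

Analyze the data as usual. For each pool, subtract the RP49 Ct from the groEL Ct to get ΔCt, and plot 2^−ΔCt. Compare diets on the ΔCt scale, for example with Welch's t-test, treating pools as the replicates. The fold change is 2^−ΔΔCt, where ΔΔCt is the blood mean minus the sugar mean. Transform the confidence limits the same way.

Report this as the six-hour response to an artificial blood meal made with fresh serum. If transcripts change and you want to know whether bacterial numbers changed too, add DNA qPCR.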